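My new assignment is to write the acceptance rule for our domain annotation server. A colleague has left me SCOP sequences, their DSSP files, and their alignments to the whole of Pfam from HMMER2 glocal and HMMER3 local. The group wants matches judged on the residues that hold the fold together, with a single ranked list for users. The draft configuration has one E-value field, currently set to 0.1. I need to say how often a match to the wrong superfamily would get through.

My instinct is that HMMER2 will be the troublemaker, since dropping loops removes penalties from its forced full-length alignments. But I should expect the reverse. After fold-critical rescoring, HMMER3's reported false hits tend to look more significant, perhaps partly because they were already selected as strong fragments. At 0.1, I could pass about half of HMMER2's negatives and four fifths of HMMER3's. The configuration needs two fields, each calibrated separately.

I will begin by marking fold-critical model positions from DSSP, leaving out models that have none. Then I will map each superfamily to all its models and call hits to any others negatives. Some superfamilies will stay aside for testing.

Next I will split each alignment score into fold-critical and remnant sums, converting both to E-values with the model's calibration and our database size.

The decisive calculation is done once per program: FPR(t) is the number of reported negatives with fold-critical E ≤ t divided by all its reported negatives. I will pick t for a rate of 1%. HMMER3's value should be some 100 to 1,000 times stricter, though the evidence is narrow and my own curves must decide. I will repeat this for the ratio of fold-critical to remnant E-value, where small values point to support from the core.

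For the combined list, I will pair same-model hits overlapping by at least 90% before applying either cutoff. Each entry gets the mean of (1 − FPR) × model coverage across the two programs, with an absent hit contributing zero. That pushes fragments down.

Finally, I will measure errors and sensitivity on the held-out superfamilies and inspect strong negatives for real structural resemblance. My report will include counts and explain that 1% refers to reported negatives, which is different from the share of accepted matches that are wrong. Any change of version, library, filter or reporting threshold will mean recalibrating.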